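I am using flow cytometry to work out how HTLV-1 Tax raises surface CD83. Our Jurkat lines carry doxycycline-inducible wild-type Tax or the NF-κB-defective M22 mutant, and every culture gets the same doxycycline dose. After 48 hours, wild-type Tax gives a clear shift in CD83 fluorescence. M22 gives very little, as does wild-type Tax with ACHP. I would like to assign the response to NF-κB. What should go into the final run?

Build the run around a comparison at equal Tax protein. Equal doxycycline does not guarantee this, because Tax stability in T cells depends partly on NF-κB activity. ACHP can deplete the protein whichever promoter drives it, and M22 can decay several times faster than wild type. Your two results might agree simply because both cultures are short of Tax. Adding dominant-negative IκBα would leave the same doubt.

Not every lab sees this, and the evidence comes mostly from transfected lines, so let your inducible cells settle whether it applies.

1. Divide each culture at harvest among CD83 staining, RNA extraction and a Tax western blot exposed within its linear range. If Tax protein is level across conditions, you can set this concern aside.
2. Assay Tax and CD83 transcripts. Tax protein falling further than its mRNA points to a post-transcriptional loss, which you can examine with a cycloheximide chase.
3. If Tax is lower, make a reference curve in uninhibited wild-type cells. With plasmids you would reduce the dose at constant total DNA, but here you can step down the doxycycline. Plot CD83 fold induction over Tax-free controls against measured Tax, reaching the levels in your M22 and ACHP samples. Check by intracellular staining that similar averages do not hide very different proportions of Tax-positive cells.
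4. Place each test sample on the curve and compute (observed fold change − 1) / (fold change expected at that Tax level − 1). Near one, the shortage of Tax could account for the lost shift. Well below one, NF-κB probably contributes something more. Disregard the ratio where the curve predicts almost no induction. Avoid using fluorescence per unit of Tax, since the response may have a threshold or plateau.
5. Sample soon after adding ACHP, looking for nascent CD83 RNA to decline while Tax is still intact. Surface staining responds too slowly for this.

Until then, describe the smaller shift as compatible with reduced signaling, reduced Tax, or both.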